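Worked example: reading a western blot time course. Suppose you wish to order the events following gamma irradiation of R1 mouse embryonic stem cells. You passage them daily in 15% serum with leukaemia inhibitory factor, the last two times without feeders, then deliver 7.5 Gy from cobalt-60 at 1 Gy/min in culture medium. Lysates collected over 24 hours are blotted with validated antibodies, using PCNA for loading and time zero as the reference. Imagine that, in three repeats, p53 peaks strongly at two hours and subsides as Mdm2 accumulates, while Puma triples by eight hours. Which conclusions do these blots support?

Let's start with what could distort these bands. We are dividing by PCNA, which can itself respond to p53 and changes its chromatin association after damage. However, it is abundant and long-lived in these rapidly cycling cells, so its total level should move little within eight hours. It would have to fall by two thirds to create the Puma result, and no single loading drift would explain p53 falling while Mdm2 rises.

Next we ask whether time zero is a fair reference. Irradiation takes 7.5 minutes, which is brief against a two-hour peak, and cells passaged daily in LIF are unlikely to produce this pulse through culture drift. Apoptosis could alter the population by 24 hours, so we read the last lanes as describing the remaining cells, but it hardly explains the early sequence.

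We can therefore take the order as it appears. Irradiated R1 cells accumulate p53 rapidly and transiently, Mdm2 builds as p53 declines, and Puma is up threefold by eight hours. This fits functional p53 activation, Mdm2-mediated negative feedback and induction of a pro-apoptotic target. To prove those causal links, or that Puma kills the cells, we would need to perturb the proteins and measure the outcome.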